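"The inhibitor removed the activity, so the clusters must come from fibrils." This quick reading can misidentify the source of membrane-damaging amyloid clusters. A chaperone that stops their production on fibrils also disarms those already formed from free protein.

"The protein never reached lysosomes, so it isn't normally sent there." This can be equally wrong after long exposure to bafilomycin. Besides preventing lysosomal digestion, the drug disrupts Golgi acidity and probably holds cargo back. Both readings assume that a blocker acts at only one point.

**Exercise**

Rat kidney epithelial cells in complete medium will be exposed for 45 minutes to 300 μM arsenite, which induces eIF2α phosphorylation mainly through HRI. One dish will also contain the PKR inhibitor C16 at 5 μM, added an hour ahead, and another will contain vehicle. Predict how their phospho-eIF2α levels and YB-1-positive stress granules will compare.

**Solution**

The question invites a forecast from a drug's nominal target. Such forecasts fail when the drug reaches another step on which the outcome depends. PKR corresponds to cluster production on fibrils or to lysosomal digestion, while the gathering of mRNA into granules is the additional step. Ignoring it, you would predict no change, and then mistake any loss for dependence on PKR.

Analogy only raises the possibility. The particular fact is that the C16 dish will have few or no granules, with phospho-eIF2α as high as in the control. C16 causes nuclear HuR and TIA-1 to accumulate in the cytoplasm, as does actinomycin D. The proposed explanation is that incoming RNA-binding proteins keep the mRNA freed from polysomes soluble.

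To look for this shift, stain HuR after C16 with and without arsenite. Divide each cell's mean nuclear intensity by its mean cytoplasmic intensity, expecting values below vehicle. Make that measurement before attributing granule loss to any drug's named target.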